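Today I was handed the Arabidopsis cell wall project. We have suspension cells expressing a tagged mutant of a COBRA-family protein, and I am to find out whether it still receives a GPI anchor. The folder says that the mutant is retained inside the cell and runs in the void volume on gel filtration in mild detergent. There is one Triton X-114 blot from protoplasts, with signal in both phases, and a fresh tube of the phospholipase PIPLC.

The void-volume peak suggests aggregates. If they enclose the lipid, the aqueous band could be anchored too, so I need to denature before separating anything. I also need to remove the denaturant, since PIPLC can fail even after dilution to 0.5 M guanidine. The first separation will do that while keeping my protein concentrated.

1. I will prepare Triton X-114 in PBS, pH 7.4, at 2% for lysis and 0.1% for washing.
2. I will lyse protoplasts in 400 µL lysis buffer for 30 minutes on ice, clear at 16,000 × g for 2 minutes at 4°C, and reserve some for native partitioning.
3. Two tubes each get 120 µL lysate and 120 µL of 6 M guanidine hydrochloride. They stand at 3 M for 45 minutes at room temperature.
4. Each gets 150 µL lysis buffer and 1,000 µL wash, then 10 minutes at 37°C and an unchilled 10-minute spin at 21,000 × g.
5. I will remove every bit of aqueous phase, add 550 µL wash to the roughly 50 µL left, and chill until clear. Guanidine becomes 0.5 M × 50/600, about 0.04 M.
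6. One tube gets 8 U PIPLC, and both sit for 2.5 hours at room temperature.
7. I will separate again, add 30 µg BSA per phase, precipitate with methanol/chloroform, boil in SDS sample buffer and blot equal proportions.

Comparing native with denatured partitioning will show whether masking occurred. My evidence for an anchor will be enzyme-dependent loss from detergent, perhaps with slightly slower migration. The aqueous gain may be small because delipidated protein sticks poorly to PVDF.

These conditions come from limited prion protein work and may not transfer to plants. I will reprobe for an endogenous anchored protein. If that stays put, I will add a wash and check the enzyme. My report will be qualitative.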